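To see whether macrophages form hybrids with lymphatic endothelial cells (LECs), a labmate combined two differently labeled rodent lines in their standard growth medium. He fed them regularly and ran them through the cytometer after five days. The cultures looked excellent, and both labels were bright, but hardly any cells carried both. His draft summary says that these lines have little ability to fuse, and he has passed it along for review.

Repeat the experiment with serum present only during overnight attachment. Serum-rich growth medium can hold fusion near background even in capable cells, so the draft's conclusion is premature. With RAW264.7 macrophages, removing serum can raise the double-positive fraction more than tenfold.

He should plate one macrophage per 2.5 LECs in DMEM with 5% fetal bovine serum, densely enough for contact. The following day, he should rinse three times with DPBS lacking calcium and magnesium. The cells then spend five days in low-glucose DMEM plus 1% fatty-acid-free, low-endotoxin BSA, with no endothelial growth factors. If the medium acidifies, he can replace part of it with the same recipe across all serum-free wells. A co-culture in 10% serum provides the negative control.

The score is the percentage of live, single LEC-labeled cells that also carry the macrophage label. Because starved LECs may die and be eaten, he should check monoculture viability, measure background in cells mixed at harvest, and look for shared cytoplasmic labels around multiple intact nuclei before calling anything a hybrid.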